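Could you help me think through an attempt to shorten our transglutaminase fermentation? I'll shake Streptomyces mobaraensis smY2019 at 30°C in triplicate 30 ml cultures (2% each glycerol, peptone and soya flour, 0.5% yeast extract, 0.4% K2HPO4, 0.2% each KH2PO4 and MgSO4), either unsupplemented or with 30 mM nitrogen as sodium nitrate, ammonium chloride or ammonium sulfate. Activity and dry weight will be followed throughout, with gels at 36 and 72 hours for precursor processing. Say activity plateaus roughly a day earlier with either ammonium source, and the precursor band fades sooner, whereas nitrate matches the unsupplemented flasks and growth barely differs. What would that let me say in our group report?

I'd start with how this enzyme appears: it is secreted as an inactive precursor, then activated by the organism's own proteases. An earlier plateau alongside earlier precursor loss fits earlier activation, and similar dry weights argue against the cultures simply growing faster.

Could it be a general salt effect? Sodium nitrate adds the same ionic strength as ammonium chloride yet does nothing, while ammonium works with two different counterions. I'd set that aside.

I also wonder about pH. Assimilating all 30 mM ammonium could release roughly 30 mM acid, against about 38 mM phosphate, so a shift is possible. However, peptone and soya flour supply plenty of alternative nitrogen and extra buffering, and their breakdown tends to raise the pH. I'd record pH when sampling, but a difference would bear on how the supplement works without undoing the time saved.

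Might the plateau mean production stopped early, or the precursor was degraded? Either would have to leave appreciably less mature enzyme to explain the result, and the planned measurements would show that. If plateau activity is comparable to the control and the mature band, around 38 kDa, builds as the precursor fades, I'm comfortable calling it conversion.

So I'd report: "Supplementation with 30 mM nitrogen as ammonium chloride or sulfate brought the transglutaminase activity plateau forward by about 24 hours in shake flasks, with little change in biomass, whereas sodium nitrate had no effect. The precursor disappeared sooner, consistent with ammonium promoting earlier conversion to mature enzyme." I'd give the plateau activities alongside and, if they are comparable, say that harvest could move forward by about a day under these conditions. Whether ammonium changes the amount or activity of the processing proteases, directly or indirectly, would be a follow-up question.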